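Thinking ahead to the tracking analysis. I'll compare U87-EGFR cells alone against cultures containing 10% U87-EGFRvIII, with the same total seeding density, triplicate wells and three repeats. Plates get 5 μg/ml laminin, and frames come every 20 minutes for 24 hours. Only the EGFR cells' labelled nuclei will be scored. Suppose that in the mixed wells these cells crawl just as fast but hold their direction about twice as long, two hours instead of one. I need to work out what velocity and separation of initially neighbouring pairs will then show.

For a persistent random walk with speed v and persistence time P, mean squared displacement at long times is approximately 2v²P(t − P). At 24 hours, doubling P from one to two hours gives a ratio of 44/23, or about 1.9, which means 1.4 times the distance.

Sampling could make straighter cells look faster, because turns between frames are missed. However, 20-minute steps capture roughly 95% and 97% of the true path in your two conditions, a difference of only about 3%. Rigid laminin-coated plastic also influences movement, but both groups share it, so it limits extrapolation to tissue without undermining this comparison.

Expect essentially unchanged frame-to-frame velocity, with initially neighbouring pairs ending up roughly 1.4 times as far apart in mixed wells, assuming they move mostly independently and start close together. At an illustrative 30 μm/h, root-mean-square separation would be about 400 versus 290 μm, so use fields large enough to retain those tracks. The separation curves will nearly overlap at first and diverge over the next few hours. If your software defines velocity as net displacement divided by total time, that figure will also rise about 1.4-fold.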